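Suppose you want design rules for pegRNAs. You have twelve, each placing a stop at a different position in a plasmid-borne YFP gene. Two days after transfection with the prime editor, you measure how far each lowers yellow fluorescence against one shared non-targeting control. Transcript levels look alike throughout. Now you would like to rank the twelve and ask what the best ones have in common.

Rank them by amplicon sequencing, using the fraction of aligned reads that carry precisely the intended edit. Also pair every pegRNA with its own control, in which H840A nickase lacking reverse transcriptase replaces the editor. Why? A nickase brought to the gene can dim the reporter without editing it or reducing its message, and your shared control never goes there. One minus the ratio of nickase signal to non-targeting signal gives that background. You cannot assume it is equal across sites, so rules learned from dimming alone might reward guides that edit poorly.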